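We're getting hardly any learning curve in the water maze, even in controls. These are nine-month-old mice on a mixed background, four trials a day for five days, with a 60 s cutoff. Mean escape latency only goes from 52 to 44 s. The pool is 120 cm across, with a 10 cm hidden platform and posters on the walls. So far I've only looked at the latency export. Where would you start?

Start with the swim tracks, then run a visible platform test. Latencies that close to the cutoff suggest that many trials are timeouts, and my first suspicion on a mixed background is poor vision. FVB, C3H, SJL and CBA commonly carry the rd1 retinal degeneration allele, and albinos also see poorly.

Plot each mouse separately and check speed, immobility and time near the wall. Active searching without improvement suggests vision or cue problems. Floating, common with 129 ancestry, calls for checking that the water is about 22°C and warming mice between trials. Wall hugging usually eases with a week of handling, dim indirect light and platform pretraining. Check also that the software registers arrivals and that mice can climb on easily.

Give two days of four trials with a flagged platform, moving it each trial. Most sighted, motivated mice should reach it within about 15 to 20 s. If yours swim well but miss it, genotype for rd1 and apply the same exclusion rule to every group.

If they pass, make the hidden task easier with a 15 cm platform, large high-contrast cues visible from water level, and seven to ten training days. Guide mice to the platform after timeouts and leave them there for 15 to 30 s. If floating persists, try a Barnes maze, or fear conditioning if vision is the problem.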